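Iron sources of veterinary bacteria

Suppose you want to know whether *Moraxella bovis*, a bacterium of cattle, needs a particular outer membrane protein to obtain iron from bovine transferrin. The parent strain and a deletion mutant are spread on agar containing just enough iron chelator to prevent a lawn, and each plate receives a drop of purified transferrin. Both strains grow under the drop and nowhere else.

Bacteria can grow at a transferrin spot without using their receptor, even when the surrounding agar is bare. The likely, unproven reason is that the protein releases some iron. These plates therefore cannot show that the gene is dispensable.

Plate the parent and a receptor-null mutant across a chelator series, keeping only concentrations where the parent thrives and the null fails. Retest your mutant at both ends of that range, because heavy chelation can make an accessory gene appear essential. Establish the range afresh for each organism, medium and protein.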